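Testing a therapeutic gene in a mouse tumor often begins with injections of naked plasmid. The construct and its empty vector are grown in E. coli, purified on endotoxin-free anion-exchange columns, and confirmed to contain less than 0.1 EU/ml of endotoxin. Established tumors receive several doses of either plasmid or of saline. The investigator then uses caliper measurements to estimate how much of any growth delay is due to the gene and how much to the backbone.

Empty vector prepared this way can itself slow growth. CpG motifs are the customary explanation, but Triton X-114 extraction can remove most of the activity without changing the sequence. This points to a co-purified immunostimulant that the endotoxin assay misses. Both plasmids should therefore be repurified identically, with endotoxin-free reagents.

Bring the DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. Vortex with 0.03 volumes of TE-equilibrated Triton X-114, chill on ice for 15 minutes, and warm at 37°C for ten. Centrifuge at 400 × g for two minutes at room temperature and collect the upper phase. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with cold 70% ethanol, and redissolve in TE.

The evidence is limited and the contaminant unidentified, so compare tumor growth under PBS, kit-only vector, and extracted vector from one batch, matching dose and supercoiled fraction. A delay lost on extraction implicates contamination, whereas a persistent delay warrants studying DNA sensing. Judge the gene against extracted empty vector.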